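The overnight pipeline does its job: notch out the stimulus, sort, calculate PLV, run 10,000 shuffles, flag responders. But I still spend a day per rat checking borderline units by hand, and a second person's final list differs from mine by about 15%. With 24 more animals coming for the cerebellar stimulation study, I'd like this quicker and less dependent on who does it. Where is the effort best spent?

Spend it on explicit unit inclusion rules, so that only a few units need a human. First take an afternoon to classify the units you two disagreed on as isolation, artifact or borderline statistics, and automate the largest category first.

- For isolation, start with refractory violations below 0.5% at 1.5 ms, amplitude cutoff below 0.1 and presence ratio above 0.9. SpikeInterface calculates these. Check Purkinje cells separately, because complex spikes can split off into their own clusters.
- For artifact, flag clipping and spike amplitude or shape that varies with stimulus phase. A notch leaves harmonics, which can create false locking, so subtract a moving cycle-averaged template instead.
- For statistics, replace PLV with pairwise phase consistency to remove spike-count bias, fix the random seed, and apply a 5% false discovery rate with no manual overrides. More shuffles will gain you little.
- Score doubled phases too. Cerebellar stimulation can lock downstream cells at two opposite phases, which cancel in PLV and PPC but align when doubled. Check your borderline units' phase histograms for this, and flag responders on the larger score, taking the same maximum in every shuffle.

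Tune the rules on three or four finished rats, test them on two others, then freeze them and rerun every animal. Have the pipeline produce one page per ambiguous unit, showing waveforms, autocorrelogram and amplitude over time, and review it blind to responder status. Aim for an hour per rat, with a tenth scored twice.

Finally, make stimulation minus sham PPC across all accepted units your primary outcome, for both ordinary and doubled phases, with rat as a random effect. Borderline responder labels then barely affect the conclusion.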